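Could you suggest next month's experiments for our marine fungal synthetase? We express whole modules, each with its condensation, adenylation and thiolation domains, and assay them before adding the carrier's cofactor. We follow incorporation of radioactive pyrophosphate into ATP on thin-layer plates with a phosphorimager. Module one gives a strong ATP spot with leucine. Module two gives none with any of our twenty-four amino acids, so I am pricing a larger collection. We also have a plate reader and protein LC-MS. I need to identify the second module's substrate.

Hold off on that purchase, because the substrate may already be on your shelf. Whole modules and thin-layer plates leave the chemistry unchanged: ATP becomes radioactive only if adenylation reverses. Module two might activate an amino acid well and still produce no spot. Evidence on how common this is remains thin, but you can check overnight.

Your priority is to put all twenty-four amino acids through hydroxylamine trapping, which depends on the forward step alone. Make each 300 µL reaction with 10 µM module, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, with everything at pH 8. Include a no-amino-acid control and an enzyme-free partner for every substrate.

After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Spin down the precipitate and measure the coloured iron-hydroxamate complex at 540 nm. Any candidate that is already a hydroxamate will colour by itself, so take that one to the mass spectrometer.

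Subtract the partner blanks and score each substrate as 100 × net signal / highest net signal. Your working assignment is the leader, provided it clearly beats the no-amino-acid control. These scores are only rankings, so settle near ties with initial rates. A hit would not prove irreversibility, since the assay conditions also differ.

Next, phosphopantetheinylate the module, incubate it with the candidate, ATP and magnesium, and measure its intact mass. Each attached residue adds the amino acid's mass minus 18.01 Da. One is usual, but excess substrate lets some modules attach several, so the peak you expect may be missing. If you find multiples, repeat with about two equivalents each of amino acid and ATP. Then check the assignment against your peptide, bearing in mind that a module can contribute more than once.

If trapping is blank too, it is time to widen the collection and examine folding and construct boundaries.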